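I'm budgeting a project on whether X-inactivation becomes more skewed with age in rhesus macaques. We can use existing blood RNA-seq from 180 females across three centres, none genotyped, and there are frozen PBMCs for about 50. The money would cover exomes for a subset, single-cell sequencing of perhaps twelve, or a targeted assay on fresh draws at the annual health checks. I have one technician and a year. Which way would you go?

I'd put the money into the targeted assay on fresh draws. An age effect needs many animals, and resampling those with existing RNA-seq also gives you change within individuals. Twelve single-cell samples would say little about age.

Spend the first two months analysing the existing data and checking that ages overlap across centres. Run the same pipeline on the two autosomes closest in size to the X, and drop libraries where either gives a folded estimate of 0.60 or more, since genome-wide imbalance, for example from mixed samples, can mimic skew. Choose about 40 common, well-expressed X-linked SNPs, avoiding pseudoautosomal and escape genes and allowing for Indian or Chinese ancestry. Pilot the panel on a dozen frozen PBMC samples.

At the health checks, collect 2.5 mL in PAXgene tubes, plus EDTA blood for DNA and a differential count. Aim for 120 or more females, favouring the oldest and youngest, and sequence DNA and duplicate cDNA amplicons to about 1,000 reads per site. The DNA matters because RNA alone makes highly skewed heterozygotes look homozygous, potentially hiding your age effect. Those genotypes also improve the old estimates.

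Model skew against age, accounting for centre, relatedness and lymphocyte fraction. Run some original RNA on the panel, if any remains, so a method difference isn't mistaken for ageing.

Get the health check dates and approvals before committing. If collection can't finish by month nine, buy exomes for the 50 banked animals instead, provided they have matching RNA-seq and span the ages.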